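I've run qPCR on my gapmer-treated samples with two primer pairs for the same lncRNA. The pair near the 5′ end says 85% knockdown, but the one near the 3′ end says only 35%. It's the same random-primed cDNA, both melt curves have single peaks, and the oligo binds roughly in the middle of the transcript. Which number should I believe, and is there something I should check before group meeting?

Report both for now. My best bet is that the gapmer is cutting well and the 3′ pair is detecting a leftover fragment, which would make 85% closer to the loss of full-length RNA. RNase H1 cleavage leaves two pieces that can decay at different rates, and random priming copies both. The 3′ piece is usually cleared quickly, but structure or bound protein can protect it.

The next possibility is that the 3′ pair also detects an isoform or overlapping transcript lacking the gapmer site. In that case, the surviving RNA could be functional, and you may need a gapmer against a shared exon. Genomic DNA could also mask knockdown, especially if the lncRNA is scarce and the 3′ amplicon lies within one exon. Single melt peaks exclude none of these.

Before group meeting, map both amplicons and the gapmer against annotated isoforms and any RNA-seq coverage for your cells. Look at the raw Cq values too: your results correspond to shifts of about 2.7 and 0.6 cycles, and the smaller is easily blurred by noise above Cq 30 or so. Run no-RT controls with both pairs, and repeat the DNase treatment if they come within five cycles of the treated samples. Add a dilution series to confirm 90 to 110% efficiency, although modest efficiency differences won't explain this gap.

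The most useful follow-up is a primer pair spanning the gapmer site, since only uncut RNA gives a product. Carried-over gapmer can inhibit RT or PCR there, so include untreated RNA spiked with a little oligo. Knockdown near 85% would confirm efficient cutting. If you then need to distinguish a fragment from an isoform, use a northern blot or 5′ RACE.

For the slide, show both values under a transcript map and say, "The 5′ signal falls 85% and the 3′ signal 35%, and I'm testing whether the remainder is a cleavage fragment or another transcript."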